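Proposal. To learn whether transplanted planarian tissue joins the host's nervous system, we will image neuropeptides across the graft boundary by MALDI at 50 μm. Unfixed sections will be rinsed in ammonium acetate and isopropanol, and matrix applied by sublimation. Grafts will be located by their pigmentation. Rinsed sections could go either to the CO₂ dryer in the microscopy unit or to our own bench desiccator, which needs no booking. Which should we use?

Review. Smearing of peptides by matrix droplets is the usual concern, but sublimation deposits the matrix dry.

What decides the choice is that you are testing continuity in something easily torn, after filling it with liquid. When liquid evaporates from a weak network, the network can rupture, probably under the suction that develops in its small pores. Here a rupture near the healing junction would interrupt the band of peptide, so a well-joined graft could be scored as a failure.

Use the CO₂ dryer. Unfixed planarian sections crack after rinsing whether they are dried in a desiccator or with nitrogen, and the damage is relevant at 50 μm. Going through the supercritical state avoids the liquid surface, lessens cracking and leaves neuropeptides detectable in place. Rinse beside the instrument, and submerge the sections in isopropanol in its chamber before they can dry. Purge with liquid CO₂ for 4 min, longer if solvent remains, hold above 1200 psi and 31 °C for 4 min, and bleed slowly to 550 psi, keeping it warm, before venting. Because protection is incomplete, compare each junction with its pre-rinse photograph before scoring it.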